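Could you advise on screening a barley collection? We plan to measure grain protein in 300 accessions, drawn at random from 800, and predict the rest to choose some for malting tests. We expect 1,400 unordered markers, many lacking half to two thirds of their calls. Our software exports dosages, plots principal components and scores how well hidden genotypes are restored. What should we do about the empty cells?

An unrepresentative training set would be most people's concern, but your random draw takes care of that.

I would be careful with the restoration score, because it tests an intermediate product piece by piece. When a final estimate combines many pieces, it can benefit from information too faint to show in any one. That is probably why poor genotype guesses can still improve trait predictions. Your protein model combines 1,400 markers, so trusting the score could steer you to marker means and cost you promising accessions.

Let protein prediction choose the method, even if median genotype R² is almost zero. Data as sparse as yours tend to give both the worst recovery and the biggest gain over means. Impute all 800 accessions together by random forest regression, without phenotypes or rounding. Try expectation maximization if that is too slow. Then cross-validate against a mean-filled matrix on the same repeated folds, and take the better predictor, checking within subpopulations because structure can inflate pooled accuracy.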